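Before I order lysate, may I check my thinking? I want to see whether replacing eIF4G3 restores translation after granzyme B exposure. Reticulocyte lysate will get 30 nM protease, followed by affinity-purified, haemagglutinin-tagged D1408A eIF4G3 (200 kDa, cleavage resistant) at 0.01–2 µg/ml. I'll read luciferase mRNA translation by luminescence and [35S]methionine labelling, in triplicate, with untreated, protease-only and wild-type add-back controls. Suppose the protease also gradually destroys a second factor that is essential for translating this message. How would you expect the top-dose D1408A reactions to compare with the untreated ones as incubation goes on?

An add-back replaces one component while the protease stays in the tube, so rescue lasts only as long as everything else the message needs survives. D1408A can stand in for cleaved eIF4G3, but it cannot do the second factor's job.

Could it protect that factor by occupying granzyme B as an uncleavable decoy? At 200 kDa, your top dose of 2 µg/ml is 10 nM, against 30 nM protease. Even perfect one-to-one binding would leave 20 nM free, and removing the aspartate that the enzyme recognises should weaken binding anyway. At most, destruction would slow by about a third, which wouldn't change the pattern.

I'd therefore expect rescue early on, followed by a growing shortfall. Provided 10 nM replaces enough eIF4G3 activity, the D1408A reactions should start near the untreated rate, outperforming protease alone and probably the wild-type add-back. As the second factor becomes limiting, synthesis will slow and eventually stop. Luminescence and methionine incorporation both measure accumulated product, so those curves should flatten earlier and lower than the untreated ones, without necessarily falling.

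The timing depends on how fast the second factor is cut and how much of it is spare. Sample several times while the untreated lysate is still translating steadily, for example at 10, 20, 30, 45 and 60 minutes, because a single late reading would just look like partial rescue.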